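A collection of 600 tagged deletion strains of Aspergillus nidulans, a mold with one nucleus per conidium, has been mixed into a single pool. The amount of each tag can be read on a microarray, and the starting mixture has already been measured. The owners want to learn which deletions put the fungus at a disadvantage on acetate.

Tag signal counts nuclei, so log2(final share / starting share) = genetic effect + chance growth. Separate, remixing cells average chance away. Hyphae remain connected, so lucky germlings may dominate liquid biomass. Sporulation makes nuclei mixable again.

Therefore, inoculate acetate agar with conidia and extract DNA from newly formed conidia. Scores now include a sporulation term, so require depletion against matched glucose plates too, which cancels general sporulation defects.

Expect replicate correlations around 0.6, against 0.1 for liquid mycelium. The mechanism is unproven and the evidence narrow, so check your own replicates first.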